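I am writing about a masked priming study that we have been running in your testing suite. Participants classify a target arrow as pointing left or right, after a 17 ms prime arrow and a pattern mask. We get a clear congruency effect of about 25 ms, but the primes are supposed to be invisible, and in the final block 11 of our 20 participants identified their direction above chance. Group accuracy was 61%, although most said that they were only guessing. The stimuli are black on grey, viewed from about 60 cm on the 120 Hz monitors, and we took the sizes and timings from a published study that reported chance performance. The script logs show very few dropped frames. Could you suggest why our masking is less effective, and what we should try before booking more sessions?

Most likely your primes are effectively stronger than the original ones. Contrast varies between setups, and an LCD holds the image throughout each frame whereas a CRT flashes it. Try lighter grey primes first, then one frame (8 ms), with the mask following immediately.

Alternatively, the mask may leave the arrow tips exposed. Overlay the images to check, and use dense, overlapping arrows pointing both ways, regenerated each trial. Practice can also improve visibility, so assess it after a full session.

Pilot these changes on four or five people, with about 200 prime identification trials each, confirming that priming survives. Trust accuracy over reports of guessing. If performance stays above chance, set contrast individually, or describe the primes as weakly visible and report priming alongside d′.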